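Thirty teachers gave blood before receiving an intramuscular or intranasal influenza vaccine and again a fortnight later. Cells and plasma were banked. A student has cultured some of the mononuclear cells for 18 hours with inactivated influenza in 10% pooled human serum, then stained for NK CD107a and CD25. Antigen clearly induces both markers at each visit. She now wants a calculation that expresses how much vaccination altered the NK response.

Write the response as R(cells, serum), the percentage positive with antigen minus its antigen-free control. Vaccination can change either input.

The student's design gives R(post, pool) − R(pre, pool). Adult pools contain anti-influenza IgG that supports both markers in both terms, so little survives subtraction. The teachers' new antibodies never enter the equation. Nor does CD25 report T cell help, since it depends on IgG and type I interferon but not detectably on IL-2.

Each input therefore needs its own contrast and readout.

**Antibody effect = R(pre, post-vaccination plasma) − R(pre, pre-vaccination plasma).** Read CD107a after six hours with split antigen, separately for each vaccine. It can rise after injection, but no rise is expected after the spray.

**Cellular effect = R(post, medium) − R(pre, medium).** Read IFN-γ at 18 hours, because it depends on IL-2 and survives IgG removal. Calculate this in 10% intact and 10% protein G-depleted serum from one lot. Stratify by cytomegalovirus status, as seropositive donors gain little.

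Results differ between laboratories, and later plasma can even lower CD107a, so establish the sign in your own assay.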